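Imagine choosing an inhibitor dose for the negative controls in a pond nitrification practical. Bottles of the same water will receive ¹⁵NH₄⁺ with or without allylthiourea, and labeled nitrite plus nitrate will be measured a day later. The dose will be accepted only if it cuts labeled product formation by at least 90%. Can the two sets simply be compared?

Labeled product P equals the oxidation rate R multiplied by the time and by ammonium's mean label fraction f. For equal incubation times,

P_treated/P_control = (R_treated/R_control) × (f_treated/f_control).

The ordinary comparison sets the last factor to one. Unequal release of unlabeled ammonium can shift it, which matters when the effect sought is small. Small effects can indeed depend on the assay: one lake's water responds to mild acidification with a 10–15% fall in rates based on the initial fraction, but no fall by nitrite isotope dilution. A difference of that size calls for measuring the ammonium label before and after incubation.

Here, however, acceptance requires a product ratio of 0.10 or less. Even if the treated bottles' mean fraction were 15% lower, that would imply a rate ratio of 0.10/0.85, or about 0.12. Oxidation would still be nearly abolished. A useless inhibitor could pass only if the mean fractions differed tenfold.

Calculate inhibition as 1 − P_treated/P_control, using gains above the starting values, and accept the dose if it reaches 0.90.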